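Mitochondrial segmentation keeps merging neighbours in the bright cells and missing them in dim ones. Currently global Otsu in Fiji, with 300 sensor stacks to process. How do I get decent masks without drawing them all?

Switch to a local threshold, since one Otsu cutoff can't suit both bright and dim cells.

Sum the sensor channels so the mask depends less on the ratio. Subtract background (rolling ball around 15 pixels), apply a Gaussian blur (sigma 1), and convert this copy to 8-bit. Run Auto Local Threshold with "Try all" on one slice, starting at a radius of two to three mitochondrial widths, then remove specks by size. Skip binary watershed, which chops up tubules.

Tune on ten varied stacks, record the steps, and run Process > Batch > Macro, saving overlays to check. Measure on the original, background-corrected channels.

If dim cells still drop out, outline cells with Cellpose and threshold each separately, or train ilastik. For per-cell ratios, a few merged neighbours hardly matter.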